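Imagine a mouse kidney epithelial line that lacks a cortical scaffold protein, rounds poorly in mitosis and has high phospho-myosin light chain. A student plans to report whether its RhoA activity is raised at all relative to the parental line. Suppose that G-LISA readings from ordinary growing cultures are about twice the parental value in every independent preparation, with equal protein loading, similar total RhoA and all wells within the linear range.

**1. When can ordinary growing cultures give a misleading answer about RhoA in a division mutant?**

The danger comes when a normal reading is used to exclude RhoA. Cultured Rac1-null mouse collecting duct cells are the known example. Their asynchronous lysates look normal for RhoA activity even though myosin phosphorylation is high, yet they exceed controls after G2 arrest with RO-3306. A similar mutant with an unremarkable reading should therefore have G2 and G1/S fractions measured beside the asynchronous cultures before anyone abandons the pathway.

**2. Does this student need those fractions?**

No. Her growing cultures already give a clear, reproducible increase, and her question is only whether there is one. She has no negative result to challenge. The extra activity might come from all the cells, from one phase, or from a changed mix of phases, but in each case the mutant cultures contain more active RhoA. Arresting them would take additional days and address a question about timing that she has not asked. No result from arrested cells would erase the increase in untreated ones.

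**3. How should she finish the analysis, and what should she write?**

She should subtract the buffer blank from each well and average the technical replicates, giving one value per line for each independent preparation. Next she should divide each mutant value by the parental value obtained alongside it. Protein input is matched and the readings are in range, so those ratios can be used directly, and the similar total RhoA shows that greater abundance does not explain them.

She should then take the logarithms of the ratios, calculate their mean and its confidence interval, and convert back to a fold change. The sample size is the number of independent preparations, each of which should appear on the plot. She should go ahead and report that RhoA activity is roughly doubled in asynchronous cultures of the mutant.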